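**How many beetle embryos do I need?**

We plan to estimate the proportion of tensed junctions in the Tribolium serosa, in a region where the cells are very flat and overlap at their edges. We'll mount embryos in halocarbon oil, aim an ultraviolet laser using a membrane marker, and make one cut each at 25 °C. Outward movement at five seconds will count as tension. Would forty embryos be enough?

**Best answer**

Before doing the arithmetic, look at what gets counted. Each cut is treated as a test of the structure on the screen, although the damage extends into material that you can't see. If striking something else can change the response, your proportion mixes two kinds of event. More replicates only make that mixture more precise.

In flat, overlapping cells, the something else may be a nucleus lying under the junction. In the Drosophila amnioserosa, most cuts move inward, and the occasional outward ones are associated with nuclear hits. Nobody knows why. For your beetle this is only a suspicion, but if it holds, you would overestimate the tensed fraction, or find one where none exists.

So rule out nuclear hits before fixing the sample size. Add a nuclear label in a second colour, since a membrane marker won't show that damage directly. Run a pilot with cuts deliberately over and away from nuclei, taking a stack before each and imaging the nuclei afterwards. Have hits scored blind to movement, and tabulate them against direction. Real tension should still give outward movement when nuclei are spared.

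Base your sample size on the spared cuts, with extra embryos to cover accidental hits. In the main series, keep clear of every nucleus, including the neighbours', and report any hits separately.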